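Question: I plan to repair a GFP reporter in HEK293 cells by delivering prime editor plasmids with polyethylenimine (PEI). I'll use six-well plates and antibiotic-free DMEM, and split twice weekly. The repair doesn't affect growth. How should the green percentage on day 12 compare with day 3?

Best answer: Cells that took up very different doses will be sharing a dish for days. Whenever some members of a growing population are handicapped, their share shrinks. Bacteria carrying a DNA-editing enzyme can show this: their heritable edits peak and then grow rarer, probably because cells with costly mutations are outgrown.

Your edit is harmless, but its carriers probably received the most PEI and DNA, and so die or lag. Expect a lower percentage on day 12, with day 3 overstating your lasting yield.

Measure every three days from 72 hours. To confirm that the edit is neutral, mix sorted, recovered positives and negatives 1:1 and follow them for twelve days. Reduce losses with a gentler reagent or an integrated, selectable editor. If you integrate, use the CAG promoter rather than CMV, and check editor expression before blaming the guide.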